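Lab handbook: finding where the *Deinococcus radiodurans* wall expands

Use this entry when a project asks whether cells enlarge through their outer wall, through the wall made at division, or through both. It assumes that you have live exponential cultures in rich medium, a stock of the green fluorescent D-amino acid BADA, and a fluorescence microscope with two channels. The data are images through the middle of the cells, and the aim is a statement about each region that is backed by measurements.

Do not rank regions by brightness. A 30-minute BADA pulse leaves this organism's septa essentially unlabeled, although they are being built and contain two wall layers. Use the boundary between labeled and unlabeled wall as a landmark.

1. Incubate cells with about 30 µM BADA at 30 °C. After 15 minutes, add 15 µM Nile Red, wait 15 more, and wash. The membrane stain is essential because two sisters can look like one cell in green.
2. Image a sample straight away, examining each channel alone. You should see green outlines and red-only septa. Overlays can mislead because Nile Red is weaker.
3. Grow the remainder for one measured doubling, roughly 130 minutes, and image a fresh sample. Repeated exposure to two lasers can stop growth.
4. At each time, select about 40–50 newly separated, symmetric pairs without new ingrowth, drawn from independent cultures. Starting cells need fully labeled outer walls. Matching stages keeps cell-cycle differences out of the comparison.
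5. At the start, measure one cell's green wall and red-only septum. At the end, measure the green and red-only stretches around a daughter pair, leaving out the new septum. This follows the same material, since the old septum is now exposed.
6. Fit ellipses to the membrane outlines to account for curvature. With semi-axes a and b, integrate √(a²sin²t + b²cos²t) over the parametric angle t for each arc. Green length is the perimeter minus the unlabeled arcs.
7. Compare each length between times with a Mann–Whitney test. A green increase means peripheral expansion, and a red-only increase means septum-derived expansion. Expect both.
8. Verify that labeled cultures double normally and that label boundaries remain distinct, because the analysis assumes healthy cells and immobile BADA.

The dark septa are unexplained and the evidence is narrow, so faint labeling remains possible. Repeat step 2 whenever the probe, pulse or species changes.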